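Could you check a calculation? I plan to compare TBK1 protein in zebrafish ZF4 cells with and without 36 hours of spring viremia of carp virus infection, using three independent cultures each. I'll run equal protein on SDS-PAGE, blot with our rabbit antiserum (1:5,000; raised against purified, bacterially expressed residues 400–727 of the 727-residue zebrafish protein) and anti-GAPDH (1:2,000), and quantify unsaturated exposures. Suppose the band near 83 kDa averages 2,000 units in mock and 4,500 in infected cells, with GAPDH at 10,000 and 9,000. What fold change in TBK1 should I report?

I'll start with what the band measures, which is rabbit antibody bound to anything migrating near 83 kDa. That is the right size for a 727-residue protein, but could the antiserum miss TBK1 made in fish cells, or be seeing something else? The immunogen is 328 residues of the zebrafish protein itself, so it should offer many linear epitopes. SDS denaturation removes most folding differences between bacterial and fish protein, and modifications are unlikely to mask all those sites. Phosphorylation of the activation loop during infection lies outside this region, so it shouldn't alter recognition.

If TBK1 hadn't risen at all, I would expect about 1,800 units in the infected lanes, given their GAPDH. An impostor would have to supply the other 2,700 units, appear with infection and run at the same position. Antibodies against bacterial contaminants have no particular reason to bind such a fish or viral protein, so I think that is unlikely. A constant background under the band would make the increase look smaller. Competition with the immunogen or a knockdown lane would confirm the assignment if the serum is new.

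I also wonder whether 36 hours of infection could lower GAPDH and inflate the ratio. With equal protein loaded, however, it differs by only 10%. Even if that drop were entirely biological, the answer would only move to the unnormalized 2.25-fold, which supports the same conclusion.

So I get 2,000/10,000 = 0.20 for mock and 4,500/9,000 = 0.50 for infected cells, and 0.50/0.20 = 2.5. I would report a 2.5-fold increase in TBK1 protein relative to GAPDH, calculating the final mean and spread from each culture's own background-subtracted ratio.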